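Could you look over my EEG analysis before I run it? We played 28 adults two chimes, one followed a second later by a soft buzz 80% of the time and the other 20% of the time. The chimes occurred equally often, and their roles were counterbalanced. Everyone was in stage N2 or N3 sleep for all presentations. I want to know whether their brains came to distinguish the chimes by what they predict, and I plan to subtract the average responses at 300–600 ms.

Go ahead with the subtraction. It can mislead in speeded tasks, where people who know the odds prepare on only some trials and the cue's P300 may follow that preparation. There you would compare cues at matched response times, and fast with slow trials within one cue. Labs disagree about that effect, so test it if you add a waking task.

Your sleepers had no response to prepare. Compute each person's 80%-minus-20% amplitude for early and late exposure, and report the change with a confidence interval across participants. A growing difference supports learning.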